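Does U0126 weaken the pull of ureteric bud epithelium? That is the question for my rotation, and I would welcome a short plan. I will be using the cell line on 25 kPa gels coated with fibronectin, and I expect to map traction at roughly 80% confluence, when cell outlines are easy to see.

Most people would match drug and vehicle at 80% and stop. Treated cells do pull less there, but at 100% they pull more than controls, whose traction is nearly threefold lower in closed sheets while treated traction stays level.

Seed two densities to reach both coverages on the same day, and give each vehicle or U0126 for equal times. Plot absolute root mean square traction over the covered area for all four conditions to see which group changes. Repeat independently, and give each coverage its own conclusion.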